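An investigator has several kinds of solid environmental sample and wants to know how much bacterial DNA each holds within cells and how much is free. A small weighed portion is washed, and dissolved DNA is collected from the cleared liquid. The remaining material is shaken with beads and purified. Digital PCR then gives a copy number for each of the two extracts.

Suppose washable cells hold W copies and attached cells hold A. Lysing everything yields p(W + A), where p is recovery with solids present. Lysing washed-off cells alone yields qW. Separation therefore wins when p/q < W/(W + A). Particles can depress p this far at normal loads in sediment, while soil, compost and sludge often favour retention.

Because laboratories report inconsistent outcomes, test each matrix. Add counted whole cells, wash, remove solids at 500×g, and collect cells at 10,000×g. Lyse replicate pellets with and without their solids, and choose the higher recovery. Confirm with native 16S yields, since fresh spikes probably underrepresent attachment.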